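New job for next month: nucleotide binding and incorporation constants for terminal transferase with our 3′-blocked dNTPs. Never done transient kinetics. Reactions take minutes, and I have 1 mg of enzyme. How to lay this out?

I would run single-turnover time courses, quenched by hand and read on a denaturing gel. Reactions taking minutes need no rapid mixer, and the block conveniently limits each primer to one addition. Your milligram is roughly 20 nmol, enough for about 400 reactions of 50 µL at 1 µM.

Start with 1 µM enzyme and 50 nM of an unstructured, 5′-fluorescein-labelled 20-mer, in your usual buffer and metal at 37 °C. Prewarm, start with nucleotide, and quench 4 µL samples into 16 µL of 95% formamide with 25 mM EDTA. Separate on a 20% urea gel and calculate the fraction extended in each lane.

Spend the first week on one nucleotide. Try 10, 100 and 1,000 µM, sampling from 15 seconds to an hour. Repeat the lowest and highest with twice the enzyme: unchanged rates show that the primer is saturated, while faster ones mean you need more enzyme. Then choose seven concentrations spanning about a fifth to ten times the half-maximal value, with eight time points over five half-lives each. Three independent runs will cost about 60 µg per nucleotide. Include a no-nucleotide control and a ddNTP reference, and keep free metal constant, since nucleotides chelate it.

Fit each time course to a single exponential, then fit the rates to kobs = kpol[dNTP]/(K½ + [dNTP]). This gives the maximum incorporation rate and the half-maximal concentration. If the rates never level off, report the initial slope as kpol/K½.

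K½ may approximate Kd, but even with slow incorporation a clean hyperbola can hide other nucleotide-dependent steps. Check binding separately by titrating nucleotide into enzyme saturated with an unlabelled dideoxy-terminated primer, starting far below K½. Try tryptophan fluorescence, correcting for dilution and inner filter absorption. If there is no usable signal, report K½ as a single-turnover Km rather than an affinity. For a large nucleotide panel, capillary electrophoresis will save you many gels.

Watch for unblocked dNTP in your stocks, because even a trace can outrun the analogue. Bands beyond +1 suggest contamination or loss of the block, so check each lot first. If extension stalls early, test whether the enzyme survives an equally long preincubation. Freeze it in single-use aliquots, and keep the same primer throughout, since its terminal bases affect the rate.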